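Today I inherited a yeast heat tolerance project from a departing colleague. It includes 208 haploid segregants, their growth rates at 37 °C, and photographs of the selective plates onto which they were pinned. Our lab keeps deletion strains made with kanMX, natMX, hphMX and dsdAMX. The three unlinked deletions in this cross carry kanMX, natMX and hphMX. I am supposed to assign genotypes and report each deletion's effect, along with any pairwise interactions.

My first question is whether I can take genotypes from these photographs. I would hesitate if a deletion were being followed on D-serine. Those calls can go wrong much more often than antibiotic calls while controls and ratios look normal, and I would then want a molecular genotype at that locus for everyone. But dsdAMX is not among this cross's markers. All three are scored with antibiotics, so ordinary plate scoring is appropriate, and I have no reason to amplify all 208 strains.

Here is my order of work.

1. I will match each photograph to the strain map, check its orientation, and confirm that each parent grows only on the expected drugs.
2. I will score kanMX on G418, natMX on nourseothricin and hphMX on hygromycin, keeping the heat data out of sight. Any doubtful spot gets restreaked and scored again.
3. I will count the classes. Each marker should be in about half the strains, and each of the eight combinations should hold about 26, allowing for sampling variation.
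4. I will do the routine PCR spot check on about 30 strains drawn from all classes. A clean result only bounds the error rate below roughly 10% at 95% confidence, so it serves to catch gross problems. Only a confirmed error would make me type the whole set at that locus.
5. I will save the plate calls, any PCR calls and the final genotypes in separate columns, leaving unresolved entries blank.
6. I will regress growth rate on the three genotypes and their pairwise products, account for assay batch, and inspect the residuals.

Then I can report the effects and interactions with their confidence intervals. I will begin scoring the photographs this afternoon.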